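Can a late measurement tell you what happened at the start? In T cells carrying an HIV reporter, a drug that both reduces integration and silences the virus can look ineffective after a week. Untreated cultures lose viral copies, probably because cells expressing them are outgrown, while silent copies persist.

Yeast offers another example. A deletion strain long maintained in a collection may withstand stress that kills a fresh knockout, probably because fitter variants have taken over. Both measurements seem to describe the winners of a growth contest that nobody meant to hold.

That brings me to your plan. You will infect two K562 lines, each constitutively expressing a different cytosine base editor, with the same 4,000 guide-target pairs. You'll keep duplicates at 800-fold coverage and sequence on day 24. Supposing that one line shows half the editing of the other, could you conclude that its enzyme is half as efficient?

By then, each flask will have held its own contest. If active editor is costly, barely active cells will spread, much like the silent T cells or the compensated yeast. The two lines needn't pay the same cost, so you might discard the stronger enzyme because its edited cells were displaced faster. That explanation remains unproven, but K562 screens can lose editing and reproducibility from about three weeks, even at your coverage. Day 24 alone wouldn't support your conclusion.

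Please build the comparison around days 10, 14 and 17. Sample both lines on days 3, 6, 21 and 27 too, and find the stretch where each is near its maximum and its duplicates agree. Pool those reads within each replicate, and compare the editors on the pooled values.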